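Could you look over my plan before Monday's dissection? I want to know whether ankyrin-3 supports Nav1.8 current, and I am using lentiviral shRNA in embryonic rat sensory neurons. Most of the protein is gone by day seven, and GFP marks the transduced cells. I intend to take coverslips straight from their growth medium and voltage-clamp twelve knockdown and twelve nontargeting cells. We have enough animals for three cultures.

Add a sensitization step, or successful knockdown may appear to do nothing. Losing ankyrin-3 lowers conductance in sensitized neurons but has little effect at rest, probably because it retains newly delivered channels.

1. Once knockdown is established, allocate most coverslips from both vectors to stimulation. Leave a few of each unstimulated.
2. Just before patching each stimulated coverslip, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C. Keep recording windows brief and matched.
3. Alternate vectors, choosing green neurons under 30 µm. Use sodium-isolating solutions with 500 nM tetrodotoxin.
4. From −70 mV, deliver 100 ms steps from −60 to +60 mV in 10 mV increments. Divide peak current density by its test voltage minus the sodium reversal potential to obtain conductance.
5. Verify that stimulation raises conductance in nontargeting cells. Until it does, a negative is uninterpretable.
6. Compare the stimulated groups, adjusting for culture.

Expect to lose perhaps a third. That estimate rests on little evidence, so pilot your variability and budget 16 × (SD/difference)² cells per group.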